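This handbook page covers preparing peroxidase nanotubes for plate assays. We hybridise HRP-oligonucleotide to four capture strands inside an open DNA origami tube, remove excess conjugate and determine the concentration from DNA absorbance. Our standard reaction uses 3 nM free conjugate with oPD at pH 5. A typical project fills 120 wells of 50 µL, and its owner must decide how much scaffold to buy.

1. Leave the working concentration open, because DNA absorbance includes unloaded tubes and confinement may affect HRP. Tubes can be roughly five times less active than free conjugate with oPD at pH 5, and worse with TMB. Well-loaded closed cages can instead boost turnover about tenfold with ABTS at pH 7.5. Labs' findings differ for untested reasons, so check each construct.
2. Pilot 0.1 to 40 times the free concentration in your final buffer and substrate, since the answer could lie in either direction. Add non-capturing origami to the free reference so that both contain DNA.
3. Load and purify tubes without capture strands, because traces of free HRP can dominate the signal.
4. Calculate r = (slope per nM origami)/(slope per nM conjugate), using blank-corrected initial slopes from separate loadings. Do not correct for occupancy, which r already contains.
5. Work at 3/r nM and verify the colour at reading time, since initial rates may not persist.
6. Budget 18/r pmol, add pilots and repeats, and divide by recovery to cover losses. If purchasing must come first, r = 0.2 gives a provisional downside of 90 pmol before those allowances.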